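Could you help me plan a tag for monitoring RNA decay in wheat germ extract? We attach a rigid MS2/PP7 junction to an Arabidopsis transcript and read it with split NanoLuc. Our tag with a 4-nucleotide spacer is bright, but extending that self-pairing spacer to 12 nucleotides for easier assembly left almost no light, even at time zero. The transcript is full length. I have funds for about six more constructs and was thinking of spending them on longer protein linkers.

Your light arises when the junction holds the two NanoLuc fragments facing each other. Lengthening its helix swings one fragment around the axis. Your eight extra nucleotides probably form four pairs, and at 33 degrees per pair that is about 130 degrees, close enough to a half turn to lose the signal. Longer protein linkers are unlikely to rescue it, so spend the money on spacers.

1. Fold the complete tags to check that both hairpins survive and to count the added pairs. Treating every nucleotide as a helical step would double your angles.
2. Order total spacer lengths of 8, 16, 20, 22, 24 and 26 nucleotides.
3. Titrate the RNA, then compare these and your existing tags at matched amounts against extract containing reporter alone.
4. Look for recovery around 22 to 26, which adds roughly a full turn. Expect less light than the original, because the fragments sit about 2.5 to 3 nm farther apart.

This reasoning comes from one scaffold family, so let the rebound confirm it before you begin decay measurements.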